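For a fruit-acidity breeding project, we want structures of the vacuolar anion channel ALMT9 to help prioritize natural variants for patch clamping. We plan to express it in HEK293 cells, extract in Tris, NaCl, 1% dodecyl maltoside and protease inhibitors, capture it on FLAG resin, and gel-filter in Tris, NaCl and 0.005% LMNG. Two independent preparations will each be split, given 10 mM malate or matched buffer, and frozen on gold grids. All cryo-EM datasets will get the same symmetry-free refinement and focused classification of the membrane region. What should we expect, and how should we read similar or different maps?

You will most likely get a dimeric channel that looks much the same with and without malate. ALMT9 responds to voltage as well as cytosolic malate, and a micelle supplies neither a membrane potential nor separate cytosolic and vacuolar solutions. Even saturating malate might leave open channels too rare to classify.

At 10 mM, malate far exceeds the protein, but weak binding and competition from chloride could leave its sites partly empty. Much more would alter ionic strength without replacing voltage, so I would not raise it. Detergent shortage is also unlikely, since 0.005% LMNG is several times its critical micelle concentration. Your symmetry-free refinement and focused classification already guard against averaging away an asymmetric state.

The less obvious competitor for the pore is lipid. Your buffers add none, but tightly held HEK293 lipids can survive mild extraction, and with no bilayer to return to, they may remain in side openings or the conduction path. Longer detergent exposure could strip them, while shorter exposure could preserve a plugged pore. I cannot predict whether this will happen, and such density could represent real regulation, trapped lipid or detergent. Splitting each preparation helps because both halves share the same extraction history.

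Go ahead as planned, comparing class populations and pore density within each pair. A shift that recurs in both preparations and exceeds the variation between them supports a malate effect in detergent, although a wider pore does not establish conduction. Differences that follow the preparation point toward lipid carryover or handling. Similar maps mean only that malate produced no resolvable change at zero voltage. In either case, prioritize variants at pore-lining charges, constrictions and reproducible lipid contacts, and let patch clamping establish their function.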